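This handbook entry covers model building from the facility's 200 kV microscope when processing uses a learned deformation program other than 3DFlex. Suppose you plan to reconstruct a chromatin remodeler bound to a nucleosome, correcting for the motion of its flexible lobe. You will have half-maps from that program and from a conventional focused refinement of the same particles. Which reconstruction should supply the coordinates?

1. Plot both reconstructions' unmasked and tightly masked FSCs to Nyquist. Tight masking hides spurious high-resolution correlation in some 3DFlex maps, and other programs might behave similarly. The source could be overfitted background noise or an edge artifact.
2. Compare the lobe densities, because an affected map can still resolve moving parts better.
3. If both unmasked curves are clean, take the better map.
4. If only the deformation map shows a plateau or rise, a serviceable, if not necessarily superior, course is to divide the work. Filter it well coarser than the onset, build only the lobe there, and complete and refine the model against the conventional map.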